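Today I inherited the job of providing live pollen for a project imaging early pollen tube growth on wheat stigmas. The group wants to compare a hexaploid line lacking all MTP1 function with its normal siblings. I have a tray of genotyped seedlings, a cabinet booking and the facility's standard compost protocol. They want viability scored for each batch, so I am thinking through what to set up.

My main decision is how to grow the plants. Standard compost delivers enough zinc to ruin this mutant's pollen and carpels, and halving soil zinc will not restore selfing. I will rinse the seedlings' roots bare, plant both genotypes in 1:1 sand and perlite, and give complete feed containing 0.005 µM zinc three times weekly throughout.

Since few plants have been rescued this way, I will verify mine by iodine staining for pollen starch and by seed set. Alexander stain alone could make dead pollen look alive.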